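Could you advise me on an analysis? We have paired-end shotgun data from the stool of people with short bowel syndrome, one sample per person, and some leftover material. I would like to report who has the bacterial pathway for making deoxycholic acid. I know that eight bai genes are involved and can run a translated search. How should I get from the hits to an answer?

Make baiE your deciding gene, with baiG or baiI as backing. Some producers do without those two, so their absence rules nothing out. Don't be persuaded by baiA, baiB, baiCD, baiF and baiH, even in unison, as short bowel samples can contain all five and virtually no deoxycholic acid. Before believing a negative, ensure your database covers uncultured Oscillospiraceae, Dorea and Eubacterium sp. c-25 alongside Clostridium scindens. Just easing the thresholds risks counting distant baiE relatives that sit outside complete operons. This advice rests on limited data, so check it by measuring bile acids in your leftovers.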